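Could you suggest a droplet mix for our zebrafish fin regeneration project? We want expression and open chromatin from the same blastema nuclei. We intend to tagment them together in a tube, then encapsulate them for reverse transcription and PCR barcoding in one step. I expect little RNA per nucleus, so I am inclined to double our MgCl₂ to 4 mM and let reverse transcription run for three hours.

Add unamplifiable decoy DNA (1 µM) and a 3′-blocked oligo complementary to the Tn5 adapter (0.5 µM) to your 4 mM MgCl₂ mix before making droplets, all as final droplet concentrations. Hold reverse transcription to 90 minutes at 42°C.

In mouse fibroblasts on one platform, both changes you propose gain RNA at the expense of ATAC fraction of reads in peaks (FRiP). There, these additives nearly erase the magnesium penalty without sacrificing RNA. That rescue isn't established for fin, so watch FRiP alongside UMIs per nucleus, and start with both additives in.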